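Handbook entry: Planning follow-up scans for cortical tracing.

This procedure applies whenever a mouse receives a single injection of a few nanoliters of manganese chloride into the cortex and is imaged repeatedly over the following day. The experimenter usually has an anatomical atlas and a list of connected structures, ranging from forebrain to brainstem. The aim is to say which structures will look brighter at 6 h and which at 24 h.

1. Estimate arrival as path length divided by 5 mm/h. Most routes take only an hour or two, so distance predicts little at these delays.
2. Expect direct targets to dim as the deposit empties. After cingulate injection, even the remote locus coeruleus declines by 24 h.
3. Expect gains beyond heavily loaded relays. The closer globus pallidus and substantia nigra keep brightening, possibly supplied by the striatum.
4. Image at both delays and confirm that the source faded, because these rules are provisional and late imaging alone understates early targets.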